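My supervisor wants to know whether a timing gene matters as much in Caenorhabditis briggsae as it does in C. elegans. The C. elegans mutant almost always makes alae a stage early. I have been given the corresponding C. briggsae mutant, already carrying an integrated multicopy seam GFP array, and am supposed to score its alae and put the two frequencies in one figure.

A low frequency here might reflect the array rather than the species. In C. elegans lin-42 nulls, some multicopy hypodermal reporters almost eliminate early alae, while another leaves them alone. Whether that happens in C. briggsae is not established, so I need to test this particular array.

I will cross it out, raise marked and unmarked mutants under matched conditions, and score absent, partial and complete alae by DIC at the same molt. Twenty of each should expose a large effect. The species comparison will use unmarked animals on both sides.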